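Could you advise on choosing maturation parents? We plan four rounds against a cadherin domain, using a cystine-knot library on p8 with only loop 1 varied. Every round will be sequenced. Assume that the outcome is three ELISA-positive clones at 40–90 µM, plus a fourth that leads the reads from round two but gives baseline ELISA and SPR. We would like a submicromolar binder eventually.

Even your positives would sit near the bottom of what those assays detect. When a test suits strong performers, a modest step down in strength can look like total inactivity. Screens for bacteria that make β-lactamase inhibitors have this trouble: weak producers can seem inert at the customary penicillin dose and show up at ten times as much, probably because partial inhibition then suffices to stop the indicator bacteria growing.

Your fourth clone could likewise bind well enough for repeated, multivalent panning but too poorly for either readout. It could also just grow fast. Still, starting affinity needn't predict room for improvement, and limited evidence shows that such a clone can be the best parent.

Advance it beside the 40 µM hit. Test whether a confirmed peptide competes with its phage, remembering that failure leaves another site possible. Pan a pool of single-position NNK variants, sparing cysteines, for two rounds with and without cadherin. If the preferences depend on target, fix loop 1 and fully randomise each untouched loop on p8. Wait for improved descendants before trying p3, where monovalent display could lose the parent.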